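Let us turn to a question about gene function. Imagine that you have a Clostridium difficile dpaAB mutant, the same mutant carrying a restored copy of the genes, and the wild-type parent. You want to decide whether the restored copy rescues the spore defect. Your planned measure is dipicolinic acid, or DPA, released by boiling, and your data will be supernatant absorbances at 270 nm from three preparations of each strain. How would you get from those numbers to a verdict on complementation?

Your verdict depends on knowing that the signal is DPA. Spores of a dpaAB mutant have almost none, but their supernatants can absorb strongly at 270 nm, sometimes well above wild type before any boiling. Nobody has identified the material responsible. If you simply read boiled samples against buffer, the mutant may seem to have no defect, and a failed complementation may look like a rescue.

So begin by splitting every preparation. Make two equal aliquots, each with about 2 × 10^7 spores in 1 ml of buffer. Boil one for an hour, and keep the other at 37°C for that hour. Your nine preparations need nine unboiled controls, because the background changes from one preparation to the next.

Next, pellet the spores and read the supernatants. For each pair, calculate boiled A270 minus unboiled A270, which cancels whatever background the two share. Write down the raw readings as well. A high starting value, or one that barely moves with boiling, is your warning.

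Now comes the measurement that settles the matter. Add 10 µl of each of those supernatants to 115 µl of 1 mM Tris and 150 mM NaCl, once with 800 µM terbium chloride and once without. After 15 minutes, measure fluorescence with excitation at 270 nm and emission at 545 nm. Terbium gets rid of the false signal and clearly distinguishes the mutant from its parent.

Subtract the reading without terbium from the reading with it. Convert to DPA using standards run the same way in the same buffer, and express the amount released by boiling per spore.

Only then compare your three strains. If the complemented strain returns to the parental amount, call it rescued. If it lies reproducibly between parent and mutant, call the rescue partial. If it stays with the mutant, conclude that complementation failed, however high its A270.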